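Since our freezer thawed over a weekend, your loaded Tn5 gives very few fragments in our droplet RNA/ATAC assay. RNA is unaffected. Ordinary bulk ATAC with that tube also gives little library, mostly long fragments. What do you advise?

Replace that tube, because the Tn5 has almost certainly lost activity during the thaw. Low yield with long fragments indicates under-tagmentation, and the bulk failure with normal RNA points away from your droplet chemistry.

1. Get fresh loaded Tn5, or load enzyme that stayed cold with freshly annealed adapters. Check that the adapters match your assay, and replace the tagmentation buffer if it shared the freezer.

2. Before another droplet run, compare old and new enzyme in bulk, using fresh buffer and 50,000 nuclei each from one preparation, for 30 minutes at 37 °C. Earlier qPCR amplification and a nucleosomal ladder with only the new enzyme confirm the diagnosis. If both work, the old buffer was probably responsible.

3. If both fail, test each on 50 ng of purified genomic DNA for 10 minutes at 55 °C, stripping Tn5 with SDS before sizing. Good fragmentation there points to poor nuclear permeabilization.

If you cannot wait, try two to four times the usual enzyme amount in bulk, and proceed only with replaceable samples if the profile recovers. Extra PCR cycles cannot restore missing complexity, so the affected ATAC libraries need repeating, although their RNA data remain usable.

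Store the replacement at its specified temperature, with a backup aliquot in another freezer.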